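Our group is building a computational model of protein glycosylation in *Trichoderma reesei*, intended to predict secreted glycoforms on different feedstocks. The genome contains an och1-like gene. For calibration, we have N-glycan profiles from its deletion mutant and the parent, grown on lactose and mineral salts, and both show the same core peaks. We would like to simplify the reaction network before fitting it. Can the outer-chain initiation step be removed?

Removing the reaction asserts that it runs on no feedstock, while your data describe just one. To see what is missing, write a rough expression for a candidate product peak in medium m:

Parent(m) = B(m) + R(m) + k × E(m).

Here B is medium background, R is production by other enzymes, E is the amount of your enzyme and k is its activity. Deletion removes the last term, giving:

Parent(m) − Mutant(m) = k × E(m).

Matching profiles thus cannot separate an inactive enzyme from an unexpressed one. The second possibility is realistic, since *Aspergillus fumigatus* makes detectable Och1 products in Sabouraud broth, whereas in minimal medium they appear when expression is forced.

1. **Give E a chance to change.** This is the essential step. Grow the strains in your mineral medium, the intended feedstocks and Sabouraud (40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre, pH 5.6), at your normal temperature and duration.
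2. **Hold E above zero.** Include a mutant complemented from a constitutive promoter such as *gpdA*.
3. **Measure B.** Process each medium uninoculated, and give every strain the same batch.
4. **Observe broadly.** Analyse total secreted protein with Man5GlcNAc2 to Man9GlcNAc2 standards, continuing far past Man9.
5. **Assign products.** Require presence in the parent, absence from mutant and blank, and rescue by complementation. Check composition and linkage by mass spectrometry and mannosidase digestion.

If any medium yields such products, keep the reaction with a medium-dependent rate. If only constitutive expression yields them, k is positive, so keep the step but switch it off for the tested conditions. Do not fit natural rates to that strain, which may overproduce. If no strain differs, verify expression and consider redundancy before pruning.

The *Aspergillus* evidence is qualitative and the inducer is unidentified, so only your own media screen can show what applies to *Trichoderma*.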